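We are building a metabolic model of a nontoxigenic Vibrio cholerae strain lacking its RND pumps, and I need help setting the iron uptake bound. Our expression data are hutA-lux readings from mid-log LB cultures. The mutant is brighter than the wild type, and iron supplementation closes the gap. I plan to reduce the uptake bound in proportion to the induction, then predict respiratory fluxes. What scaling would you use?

Leave the bound at its wild-type value for now, because these readings do not establish an iron deficit. Although Fur represses hutA, the envelope stress regulator CpxR induces it, and RND loss activates Cpx in LB. The apparent trigger is retained vibriobactin. Deleting its synthesis gene vibF quiets Cpx, and so does adding iron, so the gap would close under either explanation. Your scaling could build a nonexistent shortage into every predicted flux.

Base the constraint on the following work, giving priority to the first two experiments.

1. Record irgA, tonB1 and vibF reporters together with hutA under the conditions you are modelling. For each, calculate R = mutant signal per unit cell density divided by wild-type signal per unit cell density. A real deficit predicts R above 1 across the set.
2. Remove cpxR from each strain and recalculate R for that pair. This shows how much of the difference needs CpxR.
3. Read a cpxP reporter to verify Cpx activation.
4. Make sure a flat reading is meaningful. Expose cultures to roughly 130 µM dipyridyl for one hour, alone or with equimolar iron. Include the cpxR deletions, as chelators can also stimulate Cpx.
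5. Collect growth curves at low and supplemented iron, with and without vibF. A defect relieved by losing vibF suggests siderophore toxicity, which an uptake bound would misrepresent.

If R is near 1 for the other genes and falls to about 1 for hutA without CpxR, keep the wild-type bound. If several ratios remain high without CpxR, Fur derepression is supported, but measure iron uptake directly to get a number, since promoter output is not a flux.

Apply the decision only to mid-log LB cultures. Local iron loss from respiratory proteins remains an unproven possibility that flat reporters cannot exclude, so check your respiratory predictions against measured oxygen consumption.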